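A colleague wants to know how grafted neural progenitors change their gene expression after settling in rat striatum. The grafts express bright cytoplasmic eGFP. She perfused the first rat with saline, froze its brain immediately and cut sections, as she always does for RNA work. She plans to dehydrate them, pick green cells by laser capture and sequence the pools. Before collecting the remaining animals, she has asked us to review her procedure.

Each expression profile comes from cells that someone could recognize on a dry slide. Soluble eGFP usually glows weakly after plain freezing, so she may find little to pick. Paraformaldehyde would retain the signal at the expense of RNA yield and quality.

I recommend sucrose without any fixative. She should perfuse with phosphate-buffered saline (PBS), then 20% sucrose in PBS, scaling up from the 20 ml of each used for mice. The brain then spends the night refrigerated in 30% sucrose in PBS before freezing in −40 °C isopentane. Her 8-µm sections should go directly from −80 °C through 70%, 95%, 100% and 100% ethanol for a minute each, two five-minute xylene baths and at least an hour under vacuum.

Bright cells in mouse brain stay recognizable this way, with RNA integrity numbers above 8 attainable. Rat grafts need their own pilot, checking fluorescence after drying and RNA integrity in leftover tissue. She should consider fixation or rapid immunolabelling only if that fails. This advice does not cover the brain already frozen.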